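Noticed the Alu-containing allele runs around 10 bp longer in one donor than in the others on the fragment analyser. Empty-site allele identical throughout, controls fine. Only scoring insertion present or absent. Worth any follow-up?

No, not for presence or absence scoring. Score that donor as carrying the insertion and carry on.

The extra 10 bp is most likely a longer poly(A) tail. Alu tails mutate quickly, much like microsatellites, so copies of the same insertion commonly differ in length between people. A small indel elsewhere in the amplicon would look the same and wouldn't change your call either. With the empty allele sizing consistently and the controls behaving, there's no reason to suspect the run, and the filled allele is still roughly 300 bp above the empty one, as it should be.

Just make sure your filled-allele bin is wide enough to include it, so the software doesn't ignore the peak and call a heterozygote as homozygous empty. Keep the measured size in your records, since you may well see it again in other donors.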